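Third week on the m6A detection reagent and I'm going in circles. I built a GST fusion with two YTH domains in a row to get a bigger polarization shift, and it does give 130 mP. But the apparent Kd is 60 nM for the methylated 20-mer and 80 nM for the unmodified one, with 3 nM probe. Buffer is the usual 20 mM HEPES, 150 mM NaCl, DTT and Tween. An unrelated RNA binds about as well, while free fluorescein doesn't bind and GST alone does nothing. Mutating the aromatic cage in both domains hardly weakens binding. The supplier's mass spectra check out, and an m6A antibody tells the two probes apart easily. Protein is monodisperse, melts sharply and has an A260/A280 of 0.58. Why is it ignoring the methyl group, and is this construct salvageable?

Most likely, nonspecific RNA binding is swamping methyl recognition at 150 mM NaCl. YTH domains have a basic surface that grips the backbone, and because GST dimerizes, your reagent carries four of them. Several weak contacts along a 20-mer add up to tight binding, while only one cage can engage a single m6A. The unrelated RNA and cage mutant both support this, and your other controls largely clear the probes and protein quality.

It may be salvageable with more salt, which weakens backbone contacts and can unmask methyl preference in tandem readers. That may not hold for every construct, so give it one day to check yours. Titrate against both probes at 150, 250, 300, 400 and 500 mM NaCl, going up to several micromolar protein because specific binding weakens too. Also try heparin at 10 and 100 µg/ml. Yeast tRNA is another useful competitor. Run the cage mutant alongside. You want a condition where unmodified binding falls away while methylated binding still approaches saturation and depends on the cage. Roughly tenfold discrimination would be worth pursuing. For detection, use protein near the geometric mean of the two Kd values, where the window is widest.

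If both probes weaken equally, move to a single YTH domain without GST and recheck the salt. Cleaving the tag, if you have a protease site, is a quick test of how much dimerization contributes. Also shorten the probe to about 8 to 10 nucleotides around the methylated consensus site, leaving less backbone to grab.

Expect a weaker Kd, roughly 0.1 to 2 µM depending on the domain, but better selectivity. The shorter probe should lower your free-probe polarization, and if you still need a bigger shift, monomeric MBP adds mass without adding binding sites.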